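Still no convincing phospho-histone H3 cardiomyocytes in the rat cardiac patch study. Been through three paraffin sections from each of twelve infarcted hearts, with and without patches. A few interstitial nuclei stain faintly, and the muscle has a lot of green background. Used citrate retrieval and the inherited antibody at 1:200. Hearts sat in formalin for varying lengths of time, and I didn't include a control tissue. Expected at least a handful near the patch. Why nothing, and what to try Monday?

Most likely the stain is underperforming, and you're also looking for something very rare. Mitotic nuclei should be intensely pH3 positive, so faint interstitial staining suggests epitope masking from prolonged formalin or a tired antibody. Even with perfect staining, three sections of adult rat heart can easily contain no mitotic myocytes.

On Monday, run rat intestine alongside your shortest and longest fixed hearts. Compare citrate with Tris-EDTA at pH 9 for 20 minutes at 95 to 98°C, using primary at 1:100 and 1:500 overnight at 4°C, plus a no-primary control. Switch to a far-red secondary or DAB, since that green muscle is almost certainly autofluorescence.

If crypt mitoses stay weak throughout, replace the antibody and check the secondary. If only the long-fixed heart lacks bright interstitial cells, try 30 to 40 minutes of retrieval, and fix future hearts for a consistent 24 hours.

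Once it works, scan the patch border on about ten spaced sections per heart, with troponin and WGA to establish which cell owns each nucleus. Add Ki67, which covers more of the cycle. If myocytes remain negative among positive neighbors, the patch may not be driving cycling at this time point. Give the next cohort repeated EdU over the first two weeks to catch a transient response.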